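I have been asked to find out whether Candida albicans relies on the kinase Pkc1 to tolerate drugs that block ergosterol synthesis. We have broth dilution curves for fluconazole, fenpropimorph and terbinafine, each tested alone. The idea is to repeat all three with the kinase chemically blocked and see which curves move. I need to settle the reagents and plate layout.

My instinct is to order cercosporamide for everything, since it is relatively selective. But a shared pathway doesn't mean these drugs can share an inhibitor. Cercosporamide enhances fluconazole and fenpropimorph, yet can fail with terbinafine, even though genetically impairing Pkc1 sensitizes cells to that drug. It reportedly even protects hypersensitive mutants. I could end up describing a biological difference that my reagent created.

So terbinafine gets staurosporine, and the other two get both inhibitors in separate rows.

I'll titrate each inhibitor alone, covering about 5 to 1,000 ng/mL in twofold steps for staurosporine, and keep the highest dose leaving roughly 90% growth. Then I'll run each gradient with and without it for 48 hours at 30°C. Dividing blank-corrected OD600 by the matching antifungal-free control lets me compare MIC80s, the lowest concentrations cutting growth by 80%.

The evidence on incompatibility is narrow, so I'll inspect every pairing for improved growth at inhibitory antifungal doses. Because staurosporine hits many kinases, firm attribution will need genetics.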